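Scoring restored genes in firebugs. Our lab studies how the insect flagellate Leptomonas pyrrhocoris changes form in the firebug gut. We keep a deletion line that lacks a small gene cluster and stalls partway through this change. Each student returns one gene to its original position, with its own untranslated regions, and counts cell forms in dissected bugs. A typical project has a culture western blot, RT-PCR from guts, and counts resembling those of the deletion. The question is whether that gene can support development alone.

Look for the protein in cells from the bug before answering. Trypanosomatids regulate expression mostly after transcription, so a construct can pass both checks yet yield no detectable protein in the gut.

1. Feed parallel groups wild type, deletion, single-gene add-back and whole-cluster add-back. Preserve the cluster's order and spacing, because a reassembled version may not rescue.
2. Dissect when wild type expresses the protein, including before the lines diverge if possible. Early samples help separate faulty expression from stalled development.
3. Immunostain gut cells beside cultured add-back cells at identical settings. This is the decisive step, and gut homogenate cannot replace the living bug.
4. Set background with gut-derived deletion cells. Assign stages by shape to avoid circular reasoning, then compare brightness and positive fractions within stages.
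5. Conclude "insufficient alone" only if the whole cluster rescues and your protein matches that line in stage, location and level. Otherwise, leave sufficiency unresolved. Blank cells at an expressing stage implicate the construct, whereas absence in cells arrested earlier could be cause or consequence.

The evidence comes from one Leishmania locus, so let your staining show whether it applies here.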